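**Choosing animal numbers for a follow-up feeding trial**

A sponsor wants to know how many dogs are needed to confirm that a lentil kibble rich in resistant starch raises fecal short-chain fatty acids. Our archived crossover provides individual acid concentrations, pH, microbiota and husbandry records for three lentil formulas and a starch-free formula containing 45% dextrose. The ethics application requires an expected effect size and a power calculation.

1. Review archived stool scores, dry matter, intake and weights before choosing an effect size. So much dextrose can cause diarrhea, probably osmotic, lowering acids, raising pH and changing microbiota. Results differ among labs, so verify this locally.
2. Exclude any formula that caused diarrhea from the calculation, and explain why. A sick control inflates the apparent benefit, leaving the follow-up with too few dogs.
3. Divide wet acid concentrations by dry matter fraction to remove dilution, then compare tolerated formulas pairwise. This correction cannot reinstate an excluded formula.
4. Choose the smallest worthwhile difference, d. Be conservative, because a fourfold spread of low resistant starch levels may scarcely change total acids.
5. Take s, the standard deviation of within-dog differences, from tolerated formulas. For 80% power at two-sided 5% significance, a crossover needs approximately n = 7.85 × (s/d)² + 2 dogs. Halving d thus nearly quadruples larger samples.
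6. Budget for a wider dose range and a tolerance pilot of a digestible starch control, so the new comparison is interpretable.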